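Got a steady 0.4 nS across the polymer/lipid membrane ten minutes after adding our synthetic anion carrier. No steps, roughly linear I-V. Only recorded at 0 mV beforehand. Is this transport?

It could be, but you can't tell yet. A carrier would give a smooth current without steps, but so would a 2.5 GΩ leak, and your 0 mV baseline says nothing about the earlier conductance because neither passes current there in symmetric salt.

The quickest test is selectivity. Set up a tenfold KCl gradient, such as 1 M against 0.1 M, and measure the reversal potential through 3 M KCl agar bridges, since bare Ag/AgCl electrodes respond to the chloride gradient themselves. Ideal chloride selectivity gives roughly 50 to 55 mV, with the dilute side negative, whereas a nonselective leak reverses near zero.

On a fresh membrane, record an I-V curve from -100 to +100 mV before adding anything, aiming for less than 0.05 nS. Add the solvent alone, keeping it below about 0.5% by volume, stir, and repeat after ten minutes. Then add three or four increasing carrier doses with the same wait, and repeat on at least three membranes. If the bare membranes already leak and your aperture pretreatment contains silicone oil, try hexadecane alone on a fresh film, since silicone oil can spoil the seal of DPhPC/PBD-PEO blends.

Conductance that rises with dose and is anion selective, with a flat solvent control, is good evidence of transport. If the result is ambiguous, try plain lipid, where carriers generally move faster, or measure chloride efflux from vesicles, which can also reveal electroneutral exchange that your amplifier cannot see.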